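In positive-mode LC-MS/MS with acetonitrile-rich eluent, [M+H]⁺ is not always the main ion. For tranexamic acid, a small polar amino acid, on an unheated electrospray source, the acetonitrile adduct [M+ACN+H]⁺ dominates, 41 m/z units higher. Monitoring only [M+H]⁺ misses most of the signal and makes the analyte look poorly ionized.

Faster LC flow and more acetonitrile both shrink the share of [M+H]⁺. At 80% acetonitrile, expect it to be about a tenth of the adduct at 0.1 mL/min, and under a hundredth at 0.4 mL/min. On thinner evidence, raising nebulizing gas from 1 to 3 L/min increases total signal while [M+H]⁺ disappears. More drying gas and a hotter desolvation line recover some [M+H]⁺, but the adduct still dominates.

The cause is unsettled. Faster flow might leave less time to remove acetonitrile, or might supply more of it to form the adduct.

Whatever your analyte, first run a standard through the column in full scan at your working settings, and look for a co-eluting ion 41 units above [M+H]⁺. Don't rely on flow injection, which overstates tranexamic acid's ratio of [M+H]⁺ to adduct by up to twofold. Follow both ions' absolute intensities as you adjust gas and flow.

With an isotope-labeled internal standard, the adduct is a workable precursor for tranexamic acid in plasma. Don't count on this without one. Well above the quantification limit, the adduct gives the same concentrations as [M+H]⁺. Its limit is about sixfold lower, judging only by separately made signal-to-noise estimates, so calibrate down to the level you need and verify accuracy there.

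One working HILIC setup uses 75% acetonitrile and 25% aqueous ammonium bicarbonate (10 mM, pH 7.4) at 0.1 mL/min, with nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C. Quantify with 199.3 → 95.1, confirm with 199.3 → 123.2, and calibrate on area ratios to the labeled standard's adduct.

If you must use [M+H]⁺, slow the LC flow to raise its share, and lower the nebulizing gas, which costs total signal. Dropping to 50% acetonitrile raises [M+H]⁺ to only about a third of the adduct, and loses HILIC retention.

The adduct is absent in negative mode, where the signal is weaker. Whether it dominates for other amines, heated probes or other instruments isn't established, so run the scan there too.

If the adduct is minor or absent, keep [M+H]⁺. If it is large, compare both precursors on low-level spiked matrix in one batch, and choose by signal-to-noise, accuracy and precision.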